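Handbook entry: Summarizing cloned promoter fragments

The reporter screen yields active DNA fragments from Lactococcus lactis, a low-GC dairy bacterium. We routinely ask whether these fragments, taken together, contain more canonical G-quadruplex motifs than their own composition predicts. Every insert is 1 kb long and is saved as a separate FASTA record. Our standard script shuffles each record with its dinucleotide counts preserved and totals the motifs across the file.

1. Confirm the length of the records, since it determines how far bases can move. False enrichment arises when a long contig is shuffled as one piece, dissolving G-rich patches that would produce many motifs by chance. The remedy in that case is to confine shuffling to 1-kb windows. Our records are already that size and never exchange bases, so a G-rich insert stays G-rich.

2. Run the standard script unchanged for 1,000 rounds. It retains kilobase-scale composition, so no extra windowing is needed for the main test.

3. Apply one motif definition to both strands of the real and shuffled inserts, because differing rules would bias the comparison.

4. Count the rounds whose total equals or exceeds the real one, add one, and divide by 1,001 to get p. Record the totals and log2((real total + 0.5)/(mean shuffled total + 0.5)), which remains usable when motifs are scarce.

5. Accept a significant excess as enrichment of predicted motifs in these inserts. Claims about folding or selection require separate evidence.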